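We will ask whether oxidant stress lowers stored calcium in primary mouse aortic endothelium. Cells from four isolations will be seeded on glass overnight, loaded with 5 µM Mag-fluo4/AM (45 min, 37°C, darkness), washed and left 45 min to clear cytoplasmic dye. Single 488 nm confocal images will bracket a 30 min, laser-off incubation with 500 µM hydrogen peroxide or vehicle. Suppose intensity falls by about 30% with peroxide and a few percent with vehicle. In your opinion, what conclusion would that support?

Let's follow the dye first. The AM ester enters the cell and is cleaved in both cytosol and organelles, and the clearing period leaves the signal weighted towards the endoplasmic reticulum. There, calcium is high enough to light up this low-affinity indicator. Our image can then dim because calcium leaves, because dye leaves, or because dye is destroyed.

Could it just be fading? We take only two images, with the laser off between them, and vehicle cells get the same exposure and wait. Their loss of a few percent measures bleaching and ordinary leakage together, and it falls far short of 30%.

Could peroxide itself remove the dye's signal? It would have to destroy or release about a quarter of the indicator. Fluorescein-type dyes react slowly with peroxide alone, and 500 µM for half an hour is unlikely to do that much, or to rupture both plasma and store membranes in cells that remain attached and normally shaped. We can confirm this by permeabilising at the end and comparing calcium-saturated fluorescence with an ionophore, but it isn't the likely explanation.

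Now we follow the calcium. Once released, it is buffered, pumped out or taken into mitochondria. Any dye left in the cytosol or mitochondria would then brighten slightly, masking some of the fall. The indicator also senses magnesium, but binds it far more weakly, and peroxide-driven ATP loss would tend to free magnesium and raise the signal. Neither readily produces our decrease.

So we would conclude that peroxide lowers free calcium in the intracellular stores, principally the endoplasmic reticulum, of these cells. We shouldn't translate 30% less fluorescence into 30% less calcium, because the response is nonlinear and includes background. Nor would we yet know whether the cause is increased release or impaired reuptake.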